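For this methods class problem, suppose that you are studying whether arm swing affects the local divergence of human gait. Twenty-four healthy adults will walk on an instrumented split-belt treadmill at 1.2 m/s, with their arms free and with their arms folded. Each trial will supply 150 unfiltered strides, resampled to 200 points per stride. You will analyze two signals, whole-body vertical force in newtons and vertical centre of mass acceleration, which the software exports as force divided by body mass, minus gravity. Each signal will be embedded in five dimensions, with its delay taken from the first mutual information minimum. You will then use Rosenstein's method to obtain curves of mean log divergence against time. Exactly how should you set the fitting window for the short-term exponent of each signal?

We might be tempted to inspect each signal's curve and give it its own window, so let's first ask whether the curves can differ. The exported acceleration is just force divided by a constant, minus another constant. Subtracting gravity leaves distances between embedded points unchanged, while dividing by mass shrinks them all equally.

Could the processing break that equivalence? Mutual information is unchanged by this rescaling, provided our bins scale with the signal's range, so we get the same delay. Resampling preserves the relationship, both embeddings have five dimensions, and the nearest neighbours are the same points. Even the unfiltered noise is shared. The two log divergence curves therefore differ only by a vertical offset, the logarithm of body mass, and have identical slopes over any common window.

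Separate windows could thus manufacture a difference between signals, while agreement between them would provide no independent confirmation of an arm swing effect.

We still have to choose the common window. Whole-body vertical force repeats approximately every step, so a full stride risks averaging the early rise with the flatter part of the curve and diluting a real effect. A very short window would be dominated by the initial jump as neighbours matched partly through noise separate. One step is a reasonable compromise, although it includes that jump and nothing makes it uniquely correct.

We should therefore fix the window in advance at 0 to 0.5 stride for both signals, every participant and both arm conditions. That is lags 0 to 100, since 0.5 × 200 = 100, with the slope expressed per stride. The two exponents will match apart from rounding, which follows from the algebra, so we should report them as one outcome. Our one precaution is to check that any arm effect survives omitting the initial jump, since it could otherwise reflect a difference in relative noise.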